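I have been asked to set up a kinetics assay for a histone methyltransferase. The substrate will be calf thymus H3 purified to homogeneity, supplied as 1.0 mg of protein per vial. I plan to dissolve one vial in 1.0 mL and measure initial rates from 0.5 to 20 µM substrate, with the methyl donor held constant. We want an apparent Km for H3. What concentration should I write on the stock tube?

The usual conversion divides mass concentration by H3's molecular mass, which overstates the dose if other histones make up part of the protein. That would matter with the arginine-rich calf thymus fraction, type VIII-S, where tryptic LC-MS/MS finds mainly H4 and H2 variants and little H3. My substrate, though, is H3 purified to homogeneity, so all its protein mass counts. Dividing 1,000 mg/L by 15.3 kDa gives about 65 µM. I will label the tube 65 µM H3, dilute as planned and report the apparent Km for H3.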